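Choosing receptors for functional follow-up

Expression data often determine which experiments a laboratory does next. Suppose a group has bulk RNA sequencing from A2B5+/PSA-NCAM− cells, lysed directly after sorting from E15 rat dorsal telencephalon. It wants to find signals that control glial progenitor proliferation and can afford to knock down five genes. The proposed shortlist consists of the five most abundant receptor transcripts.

That shortlist may well contain neuronal receptors, because close to 80% of these cells are postmitotic neurons. They share the selected surface profile, so stricter sorting retains them. Rebuild the ranking from new isolates cultured for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Passage twice and discard unattached cells, allowing weak adhesion and poor survival to eliminate neurons. Verify that a sister culture lacks βIII-tubulin before sequencing. Only then choose targets, remembering that culture itself may alter receptor expression.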